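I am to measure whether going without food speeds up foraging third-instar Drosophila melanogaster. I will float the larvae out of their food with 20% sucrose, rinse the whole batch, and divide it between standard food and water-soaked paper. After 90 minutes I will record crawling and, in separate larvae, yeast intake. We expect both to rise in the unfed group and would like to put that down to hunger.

The sucrose comes before the split. It catches my eye because larvae left on that concentration for 90 minutes drink about twice as much, and their fast crawling returns to about normal on plain water. If that were my deprivation treatment, thirst would be a likely contributor, and I'd need a water rescue with matched handling before blaming hunger.

Here, though, every larva gets the same short float and the same rinse before it is assigned a diet. That shared exposure can't account for a difference between the groups. My unfed larvae then spend the whole period with water available. Larvae starved that way drink normally and slow down when refed, so hunger is the natural reading.

What this job needs is ordinary care. I'll collect promptly, rinse evenly, allocate at random, keep the paper wet and stagger the starts so that each dish gets its 90 minutes. I'll alternate the groups at the camera too.

I'm going ahead with the two groups as planned, and I'll read faster crawling and greater yeast intake as responses to food deprivation.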